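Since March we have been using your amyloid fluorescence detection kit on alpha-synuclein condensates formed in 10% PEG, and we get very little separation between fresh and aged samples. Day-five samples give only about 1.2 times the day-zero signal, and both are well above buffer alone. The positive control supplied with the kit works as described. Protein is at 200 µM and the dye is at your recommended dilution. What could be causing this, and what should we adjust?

The likeliest cause is background from the condensates themselves. Amyloid dyes such as thioflavin T can accumulate in droplets and fluoresce in their viscous interior without fibrils. Your high day-zero signal fits this, and the positive control shows that the reagent works.

We suggest these steps, in order:

1. Dissolve the droplets before reading. Mix fresh and aged samples well, dilute each twentyfold into PEG-free buffer, wait ten minutes, and add dye at the recommended final concentration. Fibrils survive this, so the day-zero signal should fall towards a matched PEG blank.

2. If day zero stays high, check for aggregates in your stock. Use freshly size-excluded monomer, or pass it through a 100 kDa filter before adding PEG.

3. If both readings are low, there may be little amyloid yet. Incubate longer at 37 °C, add shaking, or include 1 to 5% sonicated fibrils as a seeded control.

4. If both remain high with clean monomer, read a dilution series at lower gain to check for dye or detector saturation.

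Spiking preformed alpha-synuclein fibrils into fresh condensates will confirm that the revised procedure detects them. If separation remains poor, spin the diluted samples at 100,000 g for 30 minutes, compare pellet and supernatant by SDS-PAGE, and check the pellet for fibrils by electron microscopy.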